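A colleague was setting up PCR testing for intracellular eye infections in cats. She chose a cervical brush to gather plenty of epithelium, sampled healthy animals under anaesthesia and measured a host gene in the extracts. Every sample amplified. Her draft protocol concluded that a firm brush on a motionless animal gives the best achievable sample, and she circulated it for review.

The detail that stands out is that a brush built for the human cervix is being used in a cat's small conjunctival sac. Its bristles may detach cells well where they touch, but yield also requires broad contact, retention and release. Anaesthesia does not guarantee any of these. A small flocked swab is gentler and can be expected to lower host Ct by two to three cycles, giving roughly five times the DNA. Amplification from brushes alone could never reveal that shortfall.

She should make the swab her provisional choice and confirm it, as support across brands and kits is thin. That means using both devices on uninfected cats with quiet eyes, allocating sides at random and following her normal extraction. After duplicate qPCR for a single-copy gene, she should subtract each cat's swab Ct from its brush Ct, check normality and run a paired t-test. Raising one plus the standard-curve efficiency to the mean difference gives the yield ratio. Any statement about diagnostic sensitivity must wait for a comparison in infected animals.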